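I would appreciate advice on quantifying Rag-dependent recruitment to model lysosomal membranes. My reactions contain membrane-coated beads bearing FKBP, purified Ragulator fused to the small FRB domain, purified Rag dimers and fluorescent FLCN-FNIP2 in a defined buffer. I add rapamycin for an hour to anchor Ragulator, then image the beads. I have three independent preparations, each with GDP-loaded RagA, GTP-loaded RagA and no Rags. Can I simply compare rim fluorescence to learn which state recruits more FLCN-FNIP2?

Subtract the signal on beads without Rags from each matching condition, because that separates Rag-dependent binding from sticking to the membrane. After that, yes, compare the rims directly.

Rapamycin complicates recruitment experiments in cells, where it can trap mTORC1 on lysosomes. Within an hour, AP-5/SPG11/SPG15 falls below its fed level there, possibly because the retained kinase excludes it. Your defined mixture contains no mTORC1 to trap. The isolated FRB domain brings no RAPTOR to occupy the Rags, so the drug is simply your anchor.

1. Use identical, unsaturated imaging settings throughout.
2. Select beads independently of the FLCN-FNIP2 channel so that dark ones are included.
3. Measure mean rim intensity minus local background, and average over beads.
4. Subtract the mean for beads without Rags within each preparation.
5. Compare the GDP and GTP conditions as three paired measurements, checking as usual that Rag amounts on the beads and RagC loading are matched.

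The state with the consistently higher corrected signal recruits more FLCN-FNIP2 in your system.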